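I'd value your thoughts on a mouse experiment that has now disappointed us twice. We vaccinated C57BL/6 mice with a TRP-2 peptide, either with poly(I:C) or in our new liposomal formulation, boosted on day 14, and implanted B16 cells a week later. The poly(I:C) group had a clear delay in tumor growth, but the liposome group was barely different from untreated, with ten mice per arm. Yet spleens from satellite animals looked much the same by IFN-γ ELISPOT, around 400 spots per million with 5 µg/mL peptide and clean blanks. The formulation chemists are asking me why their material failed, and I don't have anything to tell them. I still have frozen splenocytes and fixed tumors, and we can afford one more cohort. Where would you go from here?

I'd check avidity first, because 5 µg/mL also counts T cells too insensitive to recognize B16.

1. Titrate peptide on rested splenocytes from 5 µg/mL to 5 pg/mL, and test against B16 pretreated with IFN-γ to raise MHC I. EC50 alone could miss a sensitive minority, so plate enough cells to compare low-dose responses too, relative to each mouse's maximum. If the liposome group is weaker, try less peptide.
2. Stain tumors for CD8. Sparse infiltration despite equal avidity suggests poor trafficking or persistence, possibly from an injection-site depot, favoring faster release.
3. Measure TNF, IL-2 and CD107a. Weak function suggests inadequate innate stimulation, so add poly(I:C).

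Then run untreated, poly(I:C) vaccine, original liposomes and revised liposomes, ten each, with satellites for fresh tumor analysis. If nothing separates the groups, make the revised arm liposomes plus poly(I:C).

Tell the chemists their material primes T cells, and ask for loading and release data.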